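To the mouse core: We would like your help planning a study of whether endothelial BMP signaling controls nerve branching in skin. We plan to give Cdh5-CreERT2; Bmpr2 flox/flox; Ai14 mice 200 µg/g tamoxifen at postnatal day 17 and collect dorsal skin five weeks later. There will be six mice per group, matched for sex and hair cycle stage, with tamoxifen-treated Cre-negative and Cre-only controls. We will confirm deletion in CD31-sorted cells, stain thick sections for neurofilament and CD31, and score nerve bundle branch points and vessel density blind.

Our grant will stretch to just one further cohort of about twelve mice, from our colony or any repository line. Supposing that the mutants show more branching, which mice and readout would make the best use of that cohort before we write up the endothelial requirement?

Your controls already cover two of my worries. Every group receives tamoxifen, and the Cre-only mice should reveal any effect of CreERT2 toxicity on growing vessels. Matching hair cycle stage also deals with the remodeling of skin nerves that accompanies follicle growth. I would not spend the cohort repeating any of that.

What remains is that the mutants lose Bmpr2 wherever the driver is active. Sorting CD31-positive cells shows that endothelium was hit, but says nothing about the cells you discard. VE-cadherin can be expressed by barrier cells outside vessels, and I would be particularly wary of the perineurium, which wraps the very bundles you are scoring. At this generous tamoxifen dose, modest driver activity might be enough to delete there. A sheath with altered BMP signaling could plausibly change how bundles split, and both control groups would still look normal because their sheaths keep the receptor. I don't know that this happens in your line, but tdTomato along a nerve could easily be mistaken for its accompanying vessels.

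The mutants also lose Bmpr2 in lung endothelium, so pulmonary hypertension could affect skin indirectly. I expect that to be mild after five weeks in room air. More skin vessels might also draw in more nerves, which your density measurement will help assess. Either would change the mechanism while leaving the cause endothelial. Deletion in the nerve sheath could overturn the claim itself, and another Cdh5 cohort would simply reproduce it.

I would therefore use an independent endothelial driver, such as Tek-CreERT2, comparing six Bmpr2 flox/flox mice with six Bmpr2 wild-type mice, all carrying the driver and Ai14. Keep the tamoxifen timing, matching and blind branch point scoring the same. Confirm deletion in sorted endothelium again, since a weaker driver could give a misleading negative. Also examine tdTomato in nerve cross sections from both lines, using GLUT1 for perineurium, SOX10 for Schwann cells and CD31 to distinguish vessels. If branching increases with a driver that spares those nerve cells, I would be fairly confident writing up the endothelial requirement.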